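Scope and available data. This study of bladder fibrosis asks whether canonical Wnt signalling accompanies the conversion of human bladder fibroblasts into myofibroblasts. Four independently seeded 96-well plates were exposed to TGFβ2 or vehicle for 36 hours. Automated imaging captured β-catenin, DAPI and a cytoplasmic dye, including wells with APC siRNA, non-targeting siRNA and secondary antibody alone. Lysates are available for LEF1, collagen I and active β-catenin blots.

The main outcome will be nuclear enrichment of β-catenin in individual cells, defined as (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background). DAPI will delimit nuclei, the remaining cell area will count as cytoplasm, and secondary-only cells will supply backgrounds. Plate medians will be compared with same-plate vehicle and presented with both compartment intensities.

Nuclear intensity alone is unsuitable because it can increase under both APC knockdown, which activates the pathway, and TGFβ, which can cause cell-wide accumulation with no Wnt transcription. The blots cannot resolve this, since TGFβ can also elevate all three proteins without activation.

The assay will be accepted only if APC knockdown increases the ratio over its siRNA control. Support for activation by TGFβ2 will require increases in both nuclear intensity and the ratio. General brightening with a steady or declining ratio will be classed as accumulation without enrichment.

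Because the literature is inconsistent, a serum-matched TOP/FOP assay will verify the classification in these cells. Weak or transient activation may remain undetected.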